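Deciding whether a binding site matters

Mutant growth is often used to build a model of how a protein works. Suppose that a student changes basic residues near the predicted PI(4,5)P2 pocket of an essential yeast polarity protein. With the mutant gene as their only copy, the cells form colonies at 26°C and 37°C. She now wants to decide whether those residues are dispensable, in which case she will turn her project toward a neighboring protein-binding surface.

That decision depends on whether the mutant works between the two temperatures, which she has not measured. The hottest plate seems the hardest test because heat destabilizes proteins. However, heat also increases PI(4,5)P2, and a more plentiful ligand may offset a weakened pocket. Cells can therefore stop growing at 35°C while doing fairly well two degrees higher.

Before redirecting the project, she should spot serial dilutions of mutant and wild type at 26, 30, 35, and 37°C, confirm the incubator readings, and compare growth after two days. A reproducible mutant defect at any temperature shows that the substitutions impair the protein. She can then overexpress the lipid kinase Mss4 where growth is poorest, with an empty-vector control. Improvement would favor lipid compensation, though it would not establish it. Normal growth on all four plates would show only that this construct tolerates the changes under those conditions.

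Such reversals are known from few alleles, and their prevalence is uncertain. Any follow-up screen should nevertheless include both 35°C and 37°C from the first round, since discarded colonies cannot be retested.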